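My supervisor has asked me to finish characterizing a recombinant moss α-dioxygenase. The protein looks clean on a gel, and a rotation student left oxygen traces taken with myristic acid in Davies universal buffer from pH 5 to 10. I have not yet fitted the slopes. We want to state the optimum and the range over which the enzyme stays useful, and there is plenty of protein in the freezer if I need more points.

Before adding points, I need to know whether those traces describe the enzyme's response to pH or to its buffer. Davies contains phosphate, and α-dioxygenase rates in such a mixture can be around tenfold too low. Uneven suppression could leave one apparent peak where the enzyme really works over several pH units. Finer spacing would only trace that artefact more precisely.

My first job is therefore a comparison of Davies with 0.1 M Tris–HCl, both at pH 7 and 25 °C, using 2 mM myristic acid and 1% (v/v) Triton X-100. Little is known about how widely this sensitivity extends, so the moss enzyme needs its own check.

Agreement at one pH would not clear the rest. I will rebuild the profile in 0.1 M acetate at 5–6, Tris–HCl at 7–9 and glycine–NaOH at 9–10, avoiding the potentially inhibitory PIPES, HEPES and MOPS. Each buffer gets its own symbol, including both at pH 9. The old traces count only if their raw rates agree everywhere, and I will note that substrate solubility may limit the acidic side.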